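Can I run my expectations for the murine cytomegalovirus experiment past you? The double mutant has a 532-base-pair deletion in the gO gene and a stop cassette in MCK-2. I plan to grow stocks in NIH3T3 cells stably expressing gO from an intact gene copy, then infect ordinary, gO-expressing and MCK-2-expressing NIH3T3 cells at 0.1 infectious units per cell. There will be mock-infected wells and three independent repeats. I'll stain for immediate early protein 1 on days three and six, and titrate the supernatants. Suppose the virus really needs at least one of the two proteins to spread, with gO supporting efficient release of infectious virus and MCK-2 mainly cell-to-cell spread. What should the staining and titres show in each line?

You should see isolated positive cells in ordinary NIH3T3, widespread infection with high titres in the gO line, and compact foci with little free virus in the MCK-2 line.

Your stock particles carry gO from the producer cells, so the first round of entry should work about equally well in all three. At 0.1 infectious units per cell, roughly a tenth of the cells will be infected. What happens next depends on what those cells supply.

Ordinary cells supply neither protein. I would expect single positive cells on day three and no expansion by day six, perhaps with some loss as they die. Titres should be at or near the detection limit once residual inoculum has gone.

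The gO cells keep releasing infectious particles, so staining should be extensive by day three and cover most of the surviving monolayer by day six, with by far the highest titres. In the MCK-2 cells, virus should pass mainly to neighbours, giving clusters that enlarge between the two days while titres stay low, probably by orders of magnitude. Mock wells should be negative. Read the titrations by immediate early staining or on gO cells, since the mutant won't form plaques on ordinary ones.

Could the virus recover the gO gene while you grow the stock? It is possible if the cellular copy spans both sides of the deletion, but recombination with a chromosomal transgene is rare, and a repaired virus has little advantage in cells that already supply gO. To explain the spread, it would need to be reasonably common in the stock. The same stock goes onto all three lines, so it would then spread in the ordinary cells too. Isolated cells there, alongside spread in the other two lines, would show that the supplied proteins are responsible, so I would run it as planned.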